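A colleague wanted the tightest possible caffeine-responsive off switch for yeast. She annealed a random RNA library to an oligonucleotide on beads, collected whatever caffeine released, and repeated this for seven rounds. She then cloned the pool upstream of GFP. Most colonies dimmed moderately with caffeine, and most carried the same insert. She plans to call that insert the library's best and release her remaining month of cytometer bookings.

She should keep the bookings. Her selection finds switches efficiently, but RNAs that fold their docking sequence into their own structure wash off the beads, and the strongest regulator may be among them. She should also run the starting library through about ten rounds on a ligand-coupled column, which requires no docking. Keeping those pools separate, she should screen several hundred late-round clones individually, even if the pools look inactive, and retransform the outliers. Evidence on how often this wins is thin, so she should compare any hit directly with her current insert.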